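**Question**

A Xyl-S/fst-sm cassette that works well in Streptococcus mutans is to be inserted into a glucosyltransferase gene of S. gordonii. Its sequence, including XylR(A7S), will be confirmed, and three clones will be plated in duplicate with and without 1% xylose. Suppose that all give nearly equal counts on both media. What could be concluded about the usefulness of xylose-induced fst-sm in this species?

**Model answer**

One version of a regulated system is being asked to represent every version, on the strength of its performance elsewhere. Yet differences that are invisible in the original host can determine whether such a system works in another, because the balance between its off and on states need not carry over.

The three clones share one repressor allele and one insertion site, so their agreement shows only that this combination fails. Declaring S. gordonii insensitive to the toxin, or unresponsive to xylose, would discard a usable method.

Indeed, failure is the expected outcome with XylR(A7S). Having threonine instead of serine at that position makes no difference in S. mutans, but raises selection in S. gordonii from almost nothing to around a thousandfold. Repressor stringency is a suspected explanation, and strains may vary.

The next step is to place sequence-confirmed XylR(A7T) at the same site and titrate it beside A7S. A useful clone should grow normally without xylose and yield at least 1,000 times fewer colonies with it. If A7T also fails, test a second locus before blaming the host.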